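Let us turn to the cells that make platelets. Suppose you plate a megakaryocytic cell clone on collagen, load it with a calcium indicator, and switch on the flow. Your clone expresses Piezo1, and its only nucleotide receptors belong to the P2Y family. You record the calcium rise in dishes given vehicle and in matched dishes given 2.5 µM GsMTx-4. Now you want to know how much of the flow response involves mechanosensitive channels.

The receptor list is what would catch a platelet pharmacologist's eye, because it contains no P2X1. Why would she look for that? At this concentration, GsMTx-4 takes roughly two fifths off the calcium signal through that ATP-gated channel. If you were growing thrombi from whole blood, where P2X1 is active and promotes growth, you could mistake that inhibition for a mechanosensitive effect. You would have to silence P2X1 with 1 µM NF449, and ask what the peptide does on top of NF449 alone.

But your clone has only P2Y receptors, and a drug cannot inhibit a channel that is missing. So keep your two groups. Subtract the resting signal, divide the rise with GsMTx-4 by the rise with vehicle, take that ratio away from one, and multiply by a hundred. Do this for each independent experiment.

What you have is the GsMTx-4-sensitive percentage of the flow response. Is it Piezo1? Quite possibly, but expression alone does not settle that. You would need a knockdown or knockout before saying so.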